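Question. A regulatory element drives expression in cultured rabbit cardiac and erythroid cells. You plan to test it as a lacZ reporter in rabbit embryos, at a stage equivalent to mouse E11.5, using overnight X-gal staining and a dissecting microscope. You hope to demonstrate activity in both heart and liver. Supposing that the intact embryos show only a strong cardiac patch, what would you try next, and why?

Model answer. The missing signal is being sought by eye in a strongly coloured structure beside an intensely labelled one. Under those conditions, failure to see a product need not mean failure to make it. Background colour reduces contrast, and adjoining patches can read as one.

In the E11.5 mouse, liver activity can escape whole-mount scoring even when the result seems clear-cut, probably because the liver is full of blood and lies right below the heart. For the rabbit this is a suspicion based on similar anatomy. If it holds, redesigning the construct would waste animals, and accepting the result would wrongly dismiss the erythroid activity as an artefact of culture.

I would next section the embryos already stained, since no liver should be declared inactive on this surface view. The X-gal product can dissolve in xylene, so routine processing might create a second false negative. I would instead dehydrate to absolute ethanol and infiltrate with paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, allowing 20 minutes per bath. I would then cut 5 µm sections containing both organs and inspect them without counterstain, using the heart to verify that stain had survived. Concealed activity should appear as blue within liver cells, possibly erythroblasts, on at least two sections. It should recur in independent embryos and be absent from a nontransgenic control.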